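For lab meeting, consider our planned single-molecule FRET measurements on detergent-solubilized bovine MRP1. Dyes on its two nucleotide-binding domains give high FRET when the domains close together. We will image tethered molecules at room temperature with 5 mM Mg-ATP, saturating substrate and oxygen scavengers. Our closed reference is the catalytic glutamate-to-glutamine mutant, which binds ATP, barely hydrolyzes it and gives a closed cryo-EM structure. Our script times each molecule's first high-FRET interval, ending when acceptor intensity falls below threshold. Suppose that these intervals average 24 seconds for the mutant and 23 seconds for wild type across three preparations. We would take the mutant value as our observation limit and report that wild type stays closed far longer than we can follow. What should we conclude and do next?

The mutant's 24 seconds is an observation limit only if the mutant stays closed until a dye dies. Do I actually know that? It barely hydrolyzes ATP, but its domains could separate without hydrolysis. Its cryo-EM structure shows that the closed state is well populated, which says little about how long each closure lasts. A molecule that opened every 24 seconds and quickly reclosed in 5 mM ATP would still give a closed structure.

What does the script see? Acceptor intensity falls on opening, on blinking and when either dye bleaches. Bleaching would neatly explain the matching averages, since both proteins carry the same dyes. But with oxygen scavengers the dyes might last minutes, depending on illumination, and we have not measured that. The match could also arise if both proteins wait on a similar slow domain separation, with hydrolysis contributing little to the timing. Wild type would then really stay closed for about 23 seconds, and we would have dismissed the result as an artifact.

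A single bad preparation is unlikely to explain agreement across three, and scarce ATP or substrate is excluded by our conditions. Replication cannot, however, separate bleaching from opening, because both would reproduce.

The rest of each trace can, and our script throws it away. Opening should give a rise in donor signal, a lower FRET level and often reclosure. Donor bleaching extinguishes both channels. Acceptor bleaching or blinking also raises the donor, so I need to know whether the acceptor still responds to its own laser after the drop.

I would therefore record full traces of both proteins with brief, interleaved direct acceptor excitation. I would count an opening only when both dyes remain active, and treat dye losses as censored intervals in a survival analysis. If nearly all intervals end in dye loss, the long closure claim stands. Otherwise we get opening rates.

I am unsure which outcome we will see, but confident that these averages cannot decide it. We should withhold the claim until we know what ends the intervals.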